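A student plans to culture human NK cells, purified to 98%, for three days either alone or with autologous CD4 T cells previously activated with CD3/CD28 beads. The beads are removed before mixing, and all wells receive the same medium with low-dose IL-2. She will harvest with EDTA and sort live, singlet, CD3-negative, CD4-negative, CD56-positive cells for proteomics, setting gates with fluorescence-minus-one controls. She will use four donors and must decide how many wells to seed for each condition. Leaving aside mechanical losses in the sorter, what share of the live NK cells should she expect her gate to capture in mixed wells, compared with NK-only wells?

The gate will capture the same share only if NK cells look the same after three days beside activated T cells. Alone, nearly all should pass. EDTA avoids proteolytic loss of CD56, and activation tends to raise CD56, so that marker seems safe. The beads are gone, and although NK cells can form conjugates with T cells, EDTA and pipetting should separate most of them.

That leaves the exclusion markers. Does a CD4 signal necessarily mean a T cell? Resting blood NK cells are essentially negative, but human NK cells can express CD4 when activated, and they can also acquire membrane proteins from cells they touch. Activated CD4 T cells provide both contact and extra cytokines, including IL-2, so identical medium does not mean identical stimulation. Some CD3 might transfer too, but CD4 worries me more because it has both routes onto the cell.

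Fluorescence-minus-one controls would not rescue these cells. They define the background, and an NK cell carrying real CD4 would sit above it and be discarded. The sorted sample would look perfectly pure while lacking some of the cells that responded most, which would bias the proteome. Extra wells, or better NK proliferation in coculture, would restore numbers without repairing that bias.

So I expect the gate to capture nearly all live NK cells in NK-only wells and a smaller, donor-dependent share in mixed wells, possibly much smaller. I am reasonably confident of the direction but cannot infer a trustworthy percentage. I would sort live, singlet, CD3-negative, CD56-positive cells in both conditions, recording CD4 without excluding on it, and set the well numbers from a small three-day coculture of each donor's cells.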